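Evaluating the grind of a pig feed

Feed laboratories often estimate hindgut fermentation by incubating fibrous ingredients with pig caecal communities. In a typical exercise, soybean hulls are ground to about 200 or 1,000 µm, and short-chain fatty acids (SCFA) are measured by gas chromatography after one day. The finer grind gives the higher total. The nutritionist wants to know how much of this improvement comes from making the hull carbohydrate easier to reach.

A ground ingredient is both a food and a physical structure. Solids with no nutritional value can modestly increase SCFA production by gut communities, and small particles do so more than large ones. The difference can persist after 24 hours in 5% glucose, despite abundant sugar and acidification. Assigning the entire grinding response to carbohydrate access therefore probably exaggerates it. The two contributions are examined as follows.

1. Place 20 mg of each hull fraction in 2 mL of minimal medium with 0.05% glucose. Include tubes without hulls.
2. Prepare parallel tubes with washed glass beads of 200 and 1,000 µm, at 0, 20, 50, 150 and 500 mg.
3. Supply the same soluble carbon to the bead tubes and their particle-free controls. This is the essential step, because an unfed community makes little acid whatever surfaces it has. Run one set with 5% glucose and another with enough to approximate the hulls' yield.
4. Inoculate all treatments at 1% from overnight cultures of the same five or more pigs. Incubate anaerobically at 37°C for 24 hours, then measure SCFA.
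5. Fit SCFA ~ bead size + bead mass + (1 | pig). Look for production that increases with mass and decreases with diameter.
6. Estimate surface area as 6 × mass / (density × diameter), and compare the fine-minus-coarse differences for beads and hulls at similar areas. The response to 500 mg of beads cannot simply be deducted from that to 20 mg of hulls. Even a matched subtraction is rough, since shape, surface chemistry and carbon supply differ.
7. Measure pH in inoculated and sterile tubes, and repeat with another inert material. Alkali from glass could imitate a physical response.

Attachment and niche separation are possible explanations, but neither is proven, and the matching and leaching checks remain untested precautions. The evidence is narrow and laboratories have obtained mixed results, so establish the effect in your own pig cultures before adjusting a feed's rating.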